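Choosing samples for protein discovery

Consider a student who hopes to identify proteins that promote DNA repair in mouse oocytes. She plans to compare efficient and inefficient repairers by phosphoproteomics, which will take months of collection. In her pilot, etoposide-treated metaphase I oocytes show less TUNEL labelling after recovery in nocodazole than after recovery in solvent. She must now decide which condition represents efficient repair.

Every protein on her eventual list will be interpreted through that assignment, and the pilot may have it backwards. When damaged oocytes recover without microtubules, bivalents lose their cross shape and their normal cohesin and condensin patterns. Labelling can then fall although substantial damage remains. Poor enzyme access is the presumed cause, but it has not been measured directly.

Validation must use cells that were both damaged and left to recover in the drug. Nocodazole alone spares chromosome structure, and fresh breaks still label in its presence.

She should prepare six groups, comprising undamaged, freshly damaged and recovered oocytes, each with and without nocodazole. She first scores cruciform bivalents and SMC3 and SMC4 axes, setting aside TUNEL comparisons between structurally different groups. She then runs comet assays, in which lysis makes enzyme access irrelevant, using neutral as well as alkaline conditions if double-strand repair is her subject. For each assay and replicate, the fraction remaining is (recovered − undamaged)/(freshly damaged − undamaged).

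The comet values decide the assignment. A blunted rise in the chromosome-to-pole ratio of phosphorylated MDC1 would further argue against calling the nocodazole group efficient.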